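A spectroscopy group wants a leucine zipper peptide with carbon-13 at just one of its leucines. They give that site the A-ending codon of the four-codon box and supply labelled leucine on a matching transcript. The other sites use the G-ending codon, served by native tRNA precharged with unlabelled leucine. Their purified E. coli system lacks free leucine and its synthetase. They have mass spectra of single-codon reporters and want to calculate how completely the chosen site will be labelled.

Let tRNA i have charged concentration c(i) and effective reading efficiency k(i) at a given codon. It delivers leucine at a rate proportional to k(i)c(i). Before appreciable depletion, its share is therefore

f(i) = k(i)c(i) / Σ k(j)c(j).

Isotopologues ionize almost identically, so reporter intensities I, corrected for natural isotope overlap, give

f(i) = I(i) / Σ I(j).

With two equally abundant charged tRNAs, labelling at the chosen site is 1/(1 + R), where R = k(native)/k(transcript). Assuming complete labelling amounts to setting R to zero.

Roughly, however, R is the rival's general strength advantage multiplied by the fraction of its activity that survives the mismatch. Native tRNAs can have a large advantage, probably through their modifications. Hyperaccurate S12 ribosomes make the second factor small for third-position G:A, with the anticodon base written first, but tolerate C:A, which is the pair involved here.

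The group must therefore shrink the first factor by making both tRNAs as transcripts, while also using hyperaccurate ribosomes. This does not guarantee exclusive reading, so they should remeasure f at both codons and check the complete zipper's mass.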